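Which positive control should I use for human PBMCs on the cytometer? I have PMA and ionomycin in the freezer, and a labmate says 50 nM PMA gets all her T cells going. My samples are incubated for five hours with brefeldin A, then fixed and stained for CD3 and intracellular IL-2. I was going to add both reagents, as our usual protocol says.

Dropping ionomycin would make you badly underestimate how many T cells can produce IL-2. PMA alone does activate essentially all T cells when the measurement is early NF-κB signaling, meaning IκBα loss and p65 phosphorylation at 30 minutes. In that assay, predicting a partial response would be a mistake.

You are measuring cytokine production over five hours, however, and IL-2 transcription also depends on calcium-driven NFAT activity. Use PMA plus ionomycin at your protocol's concentrations, keep the brefeldin A, and set the gate against a matched unstimulated tube.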